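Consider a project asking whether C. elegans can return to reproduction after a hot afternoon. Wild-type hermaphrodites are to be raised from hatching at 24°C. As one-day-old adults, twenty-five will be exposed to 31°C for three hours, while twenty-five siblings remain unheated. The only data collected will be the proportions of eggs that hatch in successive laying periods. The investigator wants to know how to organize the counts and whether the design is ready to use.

Put each mother on her own seeded plate after treatment, and transfer her at regular intervals, such as every twelve hours. Separating the laying periods matters most, because a pooled count blends early damage with later recovery. Count the eggs and any larvae when she leaves each plate, then count the eggs still unhatched a day later. Viability is the number hatched divided by the total laid. Treat the unheated siblings identically, and compare the groups period by period.

The growth temperature would be a serious concern if the project involved scoring stress granules in the gonad core. After this exposure, large granules appear in most adults raised at 20°C but in very few raised at 24°C, so that assay calls for 20°C from hatching.

Here, however, the investigator is counting only hatched eggs. Wild-type animals grown at 24°C resume making viable embryos even though most lack large core granules. Cooler rearing is therefore unnecessary for the question being asked. Keep the cultures at 24°C and carry out the experiment as designed.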